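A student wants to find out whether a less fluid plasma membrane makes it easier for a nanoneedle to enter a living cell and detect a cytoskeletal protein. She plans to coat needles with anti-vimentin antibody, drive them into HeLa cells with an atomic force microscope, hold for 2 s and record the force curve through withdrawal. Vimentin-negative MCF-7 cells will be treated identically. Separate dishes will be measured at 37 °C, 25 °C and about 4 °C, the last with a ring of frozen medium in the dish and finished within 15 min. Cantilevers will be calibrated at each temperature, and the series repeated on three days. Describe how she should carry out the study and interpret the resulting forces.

The measurement needs to separate getting into the cell from binding once inside. She should keep needle geometry, antibody coating, speed, indentation depth and the 2 s hold constant, aiming at cytoplasm beside the nucleus. She should vary the temperature order, check that needles retain activity, and log temperature near the cells, since medium beside melting ice is not automatically at 4 °C. A sudden force drop on approach suggests penetration, while the peak pull on withdrawal reports binding plus nonspecific adhesion.

One worry is that chilling changes the vimentin itself. To explain a substantial force difference, the filament available at the tip would have to change substantially within 15 min. Vimentin turns over in hours, cold slows its transport and remodelling, and its filaments do not depolymerise in the cold as microtubules do. Network collapse after microtubule loss generally needs longer and depends on active processes. This is therefore an unlikely explanation.

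Temperature also affects antibody bonds and cortical mechanics, which matters more for interpretation. Cold can slow binding yet make existing bonds last longer, so withdrawal force alone is not a penetration measure. She can separate these effects by reporting penetration frequency from the approach curves, then comparing withdrawal forces among penetrating trials.

She should go ahead, setting a positive threshold from MCF-7 forces at each temperature and comparing the fraction of HeLa trials exceeding it. If cooling increases both penetration events and vimentin-positive withdrawals while MCF-7 adhesion stays low, she can conclude that cooling improves entry and detection, consistent with a less fluid membrane being easier to puncture. Larger pulls without more penetration would point to altered binding, and similar increases in both lines to nonspecific adhesion. Attributing the improvement specifically to fluidity would require changing it another way at constant temperature.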